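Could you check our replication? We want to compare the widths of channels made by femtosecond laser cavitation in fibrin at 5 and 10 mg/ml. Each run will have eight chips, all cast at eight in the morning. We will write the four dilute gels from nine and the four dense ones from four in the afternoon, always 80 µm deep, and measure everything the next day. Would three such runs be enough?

Narrowing with depth would ordinarily be my first concern, but you write everything in one plane.

What troubles me is that your groups will have had different times to mature before a bubble stretches them. A recently formed gel may be unable to keep a cavity once the gas leaves, probably because it is not yet fully crosslinked. The final width can then reflect age as well as composition.

Your dilute gels will be an hour old when writing starts, and your dense ones eight hours old. If the younger ones close more, you will blame low concentration, and three runs will repeat the bias three times. Both groups might even be too young to give any lumens.

I can only suspect this for fibrin. In 4 mg/ml rat-tail collagen, though, a set gel is not necessarily ready: channels written straight away close, whereas about 24 hours of ageing gives stable ones around 8 µm wide. The wait has to come before writing, so measuring the next day does not provide it.

Before fixing the number of runs, write identical channels at both concentrations in hydrated gels aged 1, 8, 24 and 48 hours. Once the gas has gone, measure the lumens and perfuse 0.5 µm beads. Choose the earliest age at which both reliably stay open, stagger casting so that every chip is written at that age, and use the variation between those chips to size the experiment.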